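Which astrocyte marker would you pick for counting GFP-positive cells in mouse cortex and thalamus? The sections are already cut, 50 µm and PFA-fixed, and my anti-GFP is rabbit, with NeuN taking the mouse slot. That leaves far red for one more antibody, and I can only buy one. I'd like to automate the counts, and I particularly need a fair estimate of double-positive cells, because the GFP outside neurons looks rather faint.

I'd buy goat anti-Sox9. It labels astrocyte nuclei in both regions, so it segments easily and gives you a defined place to measure faint GFP. GFAP misses many cortical and thalamic astrocytes, while S100β also labels some oligodendrocyte lineage cells. Aldh1L1 is specific, but its diffuse staining is harder to count automatically.

Before counting, test heat retrieval. Fixation may mask GFP, leaving astrocytes undercounted even when neurons stain brightly. Before blocking, heat sections in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80 °C for 15 minutes, then cool and rinse. It won't always help, so compare with unheated neighbours at identical settings. Adopt it if the GFP-positive fraction of Sox9 cells rises, heated GFP-negative tissue stays blank and both markers survive.

- Start anti-Sox9 around 1:500 for 48 hours at 4 °C with 0.3% Triton. Use donkey serum and cross-adsorbed donkey secondaries throughout, because anti-goat would bind any goat secondaries.
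- Take confocal stacks at 1 µm steps and check that staining reaches the middle of the section. If Sox9 is weak, try citrate retrieval at 80 °C for 20 minutes.
- Segment Sox9 nuclei in 3D with Cellpose or StarDist, then measure GFP in each nucleus and a narrow rim. Finding cells by GFP first would lose the dim ones.
- Set the positive threshold for each region using identically treated GFP-negative tissue, and report how much the result shifts with a slightly higher or lower cutoff.

Exclude the ventricular lining, where ependymal cells also express Sox9. Finally, count a few stacks by hand, paying attention to astrocytes beside bright neurons, since spillover is your likeliest source of false double positives.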